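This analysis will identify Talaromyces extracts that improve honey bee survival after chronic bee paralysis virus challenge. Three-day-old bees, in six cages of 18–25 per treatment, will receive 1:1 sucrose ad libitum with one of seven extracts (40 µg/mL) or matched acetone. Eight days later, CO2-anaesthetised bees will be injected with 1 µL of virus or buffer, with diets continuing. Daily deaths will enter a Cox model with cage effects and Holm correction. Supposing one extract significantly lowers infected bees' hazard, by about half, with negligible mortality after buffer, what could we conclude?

The cage effects allow for bees sharing an environment, and Holm correction allows for testing seven extracts, so a significant halving is unlikely to be a product of one lucky cage or of multiple comparisons. Matched acetone accounts for the solvent, and negligible mortality after buffer shows that the deaths depend on the virus challenge.

An extract could alter how much syrup bees drink. For nutrition to explain this result, however, one group would need to be substantially underfed. All have unlimited, equally concentrated sucrose, and caged bees die quickly without enough sugar, which would show in the buffer groups. The virus is injected, so its dose does not depend on appetite. Modest intake differences would affect how much extract is consumed, but that is part of offering it in feed.

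We would conclude that this extract, supplied at 40 µg/mL from eight days before challenge, improves survival of infected caged bees, roughly halving their daily risk of death. It would go forward for work on whether it limits viral replication or improves tolerance.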